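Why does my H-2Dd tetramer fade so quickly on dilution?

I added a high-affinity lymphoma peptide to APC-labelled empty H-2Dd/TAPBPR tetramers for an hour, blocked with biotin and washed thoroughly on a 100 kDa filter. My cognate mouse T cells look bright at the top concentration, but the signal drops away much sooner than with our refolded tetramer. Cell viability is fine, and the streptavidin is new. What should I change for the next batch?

Your tetramers probably still carry TAPBPR. Even strong peptides displace it slowly from H-2Dd, and filters cannot remove it while bound. Stopping at an hour costs roughly 2.5-fold in EC50, though that figure reflects only one peptide.

Switch to overnight loading at 4 °C with a tenfold molar peptide excess over monomer, then block and wash as before. On SDS-PAGE, the 45–50 kDa TAPBPR band should appear only in a no-peptide control. If yours retains it, load longer and verify binding. Then titrate again, allowing for a remaining two- to threefold gap from refolded tetramer.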